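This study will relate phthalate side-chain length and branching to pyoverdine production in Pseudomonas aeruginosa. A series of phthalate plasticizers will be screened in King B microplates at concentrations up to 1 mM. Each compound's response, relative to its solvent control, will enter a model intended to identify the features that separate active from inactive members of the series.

No phthalate will be coded inactive from plates alone. Some plasticizers that are negative in King B microplates reduce pyoverdine by approximately 20–80% at 1 mM in M9 succinate flasks, in one or more strains of this species. Such misclassification would distort any structural trend.

All plate negatives will therefore be retested at 1 mM in M9 succinate, in shaken Erlenmeyer flasks at one-tenth fill, alongside plate positives for comparability. The response will be blank-corrected supernatant A405 divided by culture A580, relative to solvent controls. The model will be fitted to these flask values.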